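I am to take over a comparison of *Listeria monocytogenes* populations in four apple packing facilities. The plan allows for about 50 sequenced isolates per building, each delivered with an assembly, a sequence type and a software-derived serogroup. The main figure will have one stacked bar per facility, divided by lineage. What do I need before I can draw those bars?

I could fill them from the serogroup column, putting IIb and IVb under lineage I and IIa and IIc under lineage II. The weak spot is IIb. That call rests on ORF2819, which also occurs outside lineage I. ST1512, for instance, types as IIb and belongs to lineage III.

Most of my IIb clones should still be lineage I. But lineage III runs from under a tenth to roughly two fifths of isolates depending on the packinghouse, and differences of that sort are what my figure is meant to show. Any building with a strain like ST1512 would have part of its lineage III segment handed to lineage I. Rerunning the typing would not help me, because the gene really is there.

Since I will have assemblies, I can run core-genome multilocus sequence typing with the 1,827-gene scheme, add references for lineages I through IV, and make a neighbor-joining tree from pairwise allele differences. Serogroups can go in a separate table. I will draw the bars from the branches, even where a serogroup says otherwise.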